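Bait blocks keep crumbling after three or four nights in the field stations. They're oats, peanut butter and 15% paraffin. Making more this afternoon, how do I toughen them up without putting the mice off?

Raise the paraffin to about 30% by weight. At 15% there is too little to seal the oats against damp, and peanut oil softens the wax. I'd start with 55% oats, 15% peanut butter and 30% hard paraffin, grinding half the oats so they pack tightly.

Melt the wax in a water bath at about 70 °C, stir in the peanut butter, then add warmed oats so the wax doesn't set in lumps. Press the mix hard into molds and let it cool fully at room temperature. If the blocks carry a drug or vaccine, check its heat tolerance and keep its final concentration the same.

More wax does cost some palatability, so smear a little peanut butter on each block. Make small batches at 25% and 35% too, put weighed blocks beside the old recipe in a few stations, and keep the lowest wax level that lasts. A night on wet paper towel will give you an early read on durability.

Mold a hole through each block so you can wire it off the station floor, away from pooled water. If they still crumble, give them a quick dip in wax, leaving one face bare for scent.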